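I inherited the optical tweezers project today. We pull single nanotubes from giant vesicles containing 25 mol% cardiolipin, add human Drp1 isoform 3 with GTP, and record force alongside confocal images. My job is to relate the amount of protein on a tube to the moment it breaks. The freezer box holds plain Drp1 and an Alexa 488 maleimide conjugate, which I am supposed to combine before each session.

Fluorescence reports only labeled molecules, whereas a break can come entirely from unlabeled ones. Ordinary Alexa maleimide labeling nearly erases lipid-stimulated GTP hydrolysis, so I need to examine the conjugate alone, especially as labs' experiences differ.

I'll check that it stays on tubes after ten minutes and a wash, then divide its hydrolysis rate with cardiolipin liposomes by that without, running wild type alongside. A ratio around one rules it out.

My fallback, tested identically, is C-terminal mEGFP, used 1:1 with plain Drp1, though GFP hurts at either end and neither is clearly better. BODIPY-FL iodoacetamide might spare stimulation but cause aggregation.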